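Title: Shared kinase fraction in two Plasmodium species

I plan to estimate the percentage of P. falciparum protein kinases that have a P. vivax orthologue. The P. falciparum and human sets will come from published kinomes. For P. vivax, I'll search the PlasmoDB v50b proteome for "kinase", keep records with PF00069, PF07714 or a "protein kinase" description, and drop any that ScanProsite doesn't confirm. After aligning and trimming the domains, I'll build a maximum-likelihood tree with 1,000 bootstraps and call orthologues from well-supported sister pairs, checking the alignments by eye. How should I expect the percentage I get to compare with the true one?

Expect your percentage to be close to the true one, and probably a few points low if it is off at all.

An annotation-based search could miss a P. vivax kinase, making its P. falciparum partner look species-specific. But with roughly 90–100 P. falciparum kinases, each miss costs about one percentage point, so it would take ten or so to alter the picture. That is unlikely here. The P. vivax genome is well annotated, largely by comparison with P. falciparum, and its domains are assigned from sequence, so the kinases that have orthologues are the ones most likely to be labelled. Accepting either Pfam domain or the description gives each several ways in. ScanProsite may reject a few divergent members, which accounts for some of the small downward bias.

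Orthologues in these two species are generally much closer to each other than to other kinases, so most will form clear sister pairs. The main unpaired group should be the expanded FIKK family of P. falciparum, which is a real difference between the species.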